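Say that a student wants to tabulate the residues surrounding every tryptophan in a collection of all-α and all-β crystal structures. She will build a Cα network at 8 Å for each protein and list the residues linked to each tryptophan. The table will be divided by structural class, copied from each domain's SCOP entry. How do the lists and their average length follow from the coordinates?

Apply the 8 Å threshold directly to the Cα distances, since that defines the neighbourhood she wants. A crystal structure supplies a position rᵢ for each Cα atom, so residues i and j lie a distance Dᵢⱼ = |rᵢ − rⱼ| apart. Set Aᵢⱼ = 1 when i ≠ j and Dᵢⱼ < 8 Å, and set it to zero otherwise.

Row i of this matrix marks every residue near residue i. Its sum, dᵢ = Σⱼ Aᵢⱼ, is therefore the length of that residue's list. For a group containing M tryptophans, the average length is the sum of their dᵢ values divided by M.

The threshold becomes a problem when mean degree and mean clustering are used to distinguish all-α from all-β proteins, because cutoffs of 7.0–8.5 Å make those classes overlap. Here the class comes from SCOP, and no term in the derivation is used to infer it. She should keep 8 Å, read off the tryptophan rows, and file each list under its SCOP class.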